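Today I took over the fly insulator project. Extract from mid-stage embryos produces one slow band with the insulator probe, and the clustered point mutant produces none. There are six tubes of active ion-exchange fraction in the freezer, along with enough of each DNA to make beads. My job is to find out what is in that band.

My first instinct is wild-type beads versus mutant beads, then subtract. But even this fraction will be full of general DNA binders, and a trace of my factor on the mutant beads would make me cross off the answer. I want less background on both sides and a control that has already lost the factor.

Opposite orders give me both. The experimental half goes onto mutant beads, then its supernatant onto fresh wild-type beads. The control goes onto wild-type beads, then its supernatant onto fresh mutant beads. That means four equally loaded portions, gel-shift salt, titrated poly(dI-dC), and roughly an hour in the cold per round.

The approach isn't widely validated, so one tube goes to a pilot. Does activity last through both incubations, pass the mutant beads, and disappear on wild type?

If so, I'll wash the final beads alike, step up the salt, and send the active eluate with its partner. I'll sort hits by spectra and distinct peptides and test the best together as well as alone, since this could be a complex.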